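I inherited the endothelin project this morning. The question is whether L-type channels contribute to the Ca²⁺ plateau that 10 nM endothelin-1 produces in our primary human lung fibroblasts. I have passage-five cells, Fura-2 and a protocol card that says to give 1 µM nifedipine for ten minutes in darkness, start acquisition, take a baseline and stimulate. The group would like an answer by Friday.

Acquisition starts ten minutes after the drug goes on, and these are lung fibroblasts, where nifedipine alone can push Ca²⁺ up. I would never see it happen. A higher baseline or spent stores could fake inhibition, while a continuing climb could hide real block of the plateau. That concern rests on little evidence, so I need to look at our own cells.

I'll try 50 mM KCl first, in exchange for NaCl, and finish with endothelin to prove the cells respond. If they ignore potassium, I'll report that L-type involvement is unlikely.

If they respond to it, I'll take fresh coverslips and acquire two minutes in buffer plus all ten in nifedipine, alongside vehicle runs. I'll wrap the reservoir and expose briefly every ten seconds to spare the drug. Each cell's ratio gets referenced to its own buffer mean.

Could I just subtract any drug-only rise? No, because arithmetic won't refill stores. I would need an unrelated blocker, checked alone. With flat traces, I can add endothelin in nifedipine, and I'll say yes only if both the plateau and the potassium response fall.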